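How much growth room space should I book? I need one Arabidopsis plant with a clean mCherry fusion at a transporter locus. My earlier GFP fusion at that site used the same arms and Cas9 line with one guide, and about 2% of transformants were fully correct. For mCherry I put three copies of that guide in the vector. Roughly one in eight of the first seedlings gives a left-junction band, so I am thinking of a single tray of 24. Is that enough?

Booking one tray treats every junction band as a clean fusion, and it will probably leave you with none. Those bands also come from alleles that are wrong at the other end.

For a 95% chance of at least one success, grow about 3/p transformants, where p is the fraction with the correct full-length allele, amplified using primers outside both arms. Your old rate implies 150 plants.

However, you cannot assume that rate for the new vector. Where one guide is already efficient, extra cassettes may add no cutting and can lower precise yield severalfold while junction bands remain plentiful. Using different guides carries the same risk. A fourfold drop would mean booking for 600.

I would rebuild with one cassette and reserve at least 150 places. Save multiple cassettes for loci that target poorly. Support for this comes from few loci, and other labs report mixed outcomes, so grow your existing transformants alongside and compare precise counts with Fisher's exact test. Small counts may leave the comparison unresolved.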